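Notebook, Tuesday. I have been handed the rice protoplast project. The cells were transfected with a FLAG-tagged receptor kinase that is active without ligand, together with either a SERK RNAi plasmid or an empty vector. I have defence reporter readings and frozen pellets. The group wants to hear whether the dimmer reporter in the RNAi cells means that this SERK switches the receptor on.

Reporter light comes from however many receptors accumulate and how actively each signals. I am tempted to assume that quieter receptors build up, as kinase-dead ones often do, but losing a partner can deplete them. That happens with SOBIR1. For this rice pair I must check the pellets.

If receptor levels fell, RNAi cannot settle this. I will co-transfect unsilenced cells with wild-type or dominant-negative SERK, match receptor levels, pull down FLAG and divide phosphostain intensity by protein-stain intensity. If the variant lowers both that ratio and the reporter, I have support for a signalling role.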